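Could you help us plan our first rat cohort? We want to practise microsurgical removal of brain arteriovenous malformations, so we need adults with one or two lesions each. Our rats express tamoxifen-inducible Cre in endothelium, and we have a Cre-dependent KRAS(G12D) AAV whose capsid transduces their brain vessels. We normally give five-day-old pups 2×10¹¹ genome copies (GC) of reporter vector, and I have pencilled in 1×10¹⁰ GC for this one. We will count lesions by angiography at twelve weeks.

Find the dose from lesion counts, starting far below your pencilled figure. Reporter dosing aims for coverage, but malformations require only rare initiating events. In P5 Cdh5-CreERT2 mice given the AAV-PHP.V1 version, about 3×10⁷ GC yields two lesions and adult survival, whereas 1×10⁹ GC yields nearly 60. Those figures are thinly supported and cannot be carried over to rats without recalibration.

1. Pilot 1×10⁷, 3×10⁷ and 1×10⁸ GC, serially diluted in PBS with 0.001% Pluronic F-68. Hold age and tamoxifen schedule constant, and include Cre-positive, empty-vector controls. Go higher only if lesions are too scarce.

2. Record twelve-week survival and survey whole brains, since angiography may miss small lesions. Confirm some by latex infusion and clearing, and look for spinal and splenic bleeding.

3. Estimate the next dose as pilot dose × desired mean count/observed mean count, then verify it. Cut at least tenfold if lesions number in the dozens or pups die at weaning.

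4. Enrol required rats/(survival fraction × fraction with operable lesions), plus spares, because some brains will have none.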